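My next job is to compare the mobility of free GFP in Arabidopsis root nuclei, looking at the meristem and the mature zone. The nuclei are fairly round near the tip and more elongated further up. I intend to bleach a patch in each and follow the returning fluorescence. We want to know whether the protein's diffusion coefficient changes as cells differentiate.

What I need most is a diffusion simulation with my real bleach timing and each zone's nuclear outline. The textbook equation ignores both the boundary and movement during bleaching.

It also forces everything into one number. With EYFP in feline kidney cells, that number can shift for curves that are reproduced by an unchanged fast D plus a few percent of slow protein. I don't know whether roots behave likewise, and evidence for a slow pool varies from lab to lab, so each zone gets its own check.

I'll fit a single component, then inspect the beginning and end of the residuals across independent sowings. Purified GFP in viscous solution will go through the same procedure, and any misfit there sends me back to the optics or model. A repeatable misfit seen only in nuclei justifies trying two components, although success could equally reflect chromatin hindering all the GFP.

If the second component clears the misfit, I'll tabulate fast D and slow fraction separately by zone. If not, I'll stay with one.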